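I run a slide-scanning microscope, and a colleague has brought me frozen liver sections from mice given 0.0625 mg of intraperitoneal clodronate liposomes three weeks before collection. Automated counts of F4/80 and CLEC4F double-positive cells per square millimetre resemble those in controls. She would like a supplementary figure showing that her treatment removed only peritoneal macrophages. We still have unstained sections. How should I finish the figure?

Images like these arise when the liver empties and refills. Even this dose reaches the blood and removes most Kupffer cells within 24 hours. Their monocyte-derived successors come to display both your markers, hiding the turnover.

Stain the spare sections for TIM4 too, which new arrivals initially lack. Segment cells without using that channel, then plot density and the TIM4-positive share against controls. A reduced share indicates replacement, though it can underestimate it as recruits mature. Request 24-hour livers and omental samples, since the omentum may also lose macrophages, and drop the cavity-only caption.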